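Watch a hormone-deficient fly larva moult after a meal of cholesterol, and you might decide that cholesterol was all it lacked. But its whole hormone pathway may be weak. Extra raw material probably squeezes enough from the remaining enzymes for one moult, after which development stalls. Clearing an early hurdle can make a treatment look like a cure, and send the diagnosis astray.

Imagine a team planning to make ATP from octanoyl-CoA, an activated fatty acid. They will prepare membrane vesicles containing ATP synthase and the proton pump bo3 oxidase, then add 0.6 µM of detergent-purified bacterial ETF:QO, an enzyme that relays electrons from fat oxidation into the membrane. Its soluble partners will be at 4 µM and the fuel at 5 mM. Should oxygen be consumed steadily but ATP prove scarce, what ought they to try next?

Here too, partial progress invites the belief that the machinery is sound and merely underfed. Oxygen consumption is the single moult, and ATP is the completed development. The first needs only moving electrons, while the second also needs a membrane tight enough to store protons. Trusting the oxygen trace, the team would add more fuel or more ETF:QO.

More enzyme is the wrong move, for a reason that flies could not teach us. From about 0.5 µM, ETF:QO added to finished vesicles itself impairs ATP synthesis. It probably makes them leak, though whether the protein or its detergent is responsible is unresolved.

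The next attempt should build it in alongside the other two enzymes. Loosen 4 mg of vesicles with the detergent cholate at 0.5%, add 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO, and remove the cholate after 15 minutes in the cold. Then repeat the assay, crediting only the ATP that vanishes when gramicidin is included to collapse the gradient.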